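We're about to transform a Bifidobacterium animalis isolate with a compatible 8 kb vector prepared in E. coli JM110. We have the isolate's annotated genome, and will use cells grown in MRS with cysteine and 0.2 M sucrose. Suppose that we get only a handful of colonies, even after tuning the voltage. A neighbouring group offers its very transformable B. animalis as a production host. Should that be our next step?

The offer assumes that a near match is a step towards a full one. With restriction systems it may be a step backwards. Each strain guards its own set of sequences, so a neighbour's methylation can miss them all, while probably exposing the DNA to enzymes that target methylated bases.

JM110 is dam⁻ dcm⁻, so you already have the sensible baseline. The borrowed host could cost you even your handful of colonies.

Same-species methylation can be worse than none, so stay with JM110 unless methylome data or a direct comparison in your isolate supports the switch. To improve yields, identify the isolate's restriction specificities and consider removing those sites from the vector. Alternatively, use your scarce transformation events to build a donor from the isolate itself. Put early stop codons in the endonucleases whose sites the vector carries, preserving the methyltransferase and specificity genes. Plasmid from such a donor may give a hundredfold gain or more, although few strains have been examined. Start with 250 ng per 100 µL of wild-type cells.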